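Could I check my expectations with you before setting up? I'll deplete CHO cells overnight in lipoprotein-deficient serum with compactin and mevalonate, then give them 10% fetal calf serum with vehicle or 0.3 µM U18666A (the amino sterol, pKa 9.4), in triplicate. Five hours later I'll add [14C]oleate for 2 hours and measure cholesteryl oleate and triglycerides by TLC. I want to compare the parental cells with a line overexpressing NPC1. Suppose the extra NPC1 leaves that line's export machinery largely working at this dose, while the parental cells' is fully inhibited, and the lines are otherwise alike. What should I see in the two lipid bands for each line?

I'll trace the signal first. Serum LDL is hydrolysed in lysosomes, NPC1 exports the freed cholesterol, and ACAT in the endoplasmic reticulum joins it to labelled oleate. Compactin suppresses endogenous synthesis, so with the usual low mevalonate supplement, the ester band mainly reports cholesterol delivered from serum. Triglyceride labelling needs oleate uptake and activation but bypasses NPC1.

If I imagine getting a misleading result with normal vehicle and triglyceride controls, I need a second block on the cholesterol route alone. With a pKa of 9.4, U18666A accumulates in lysosomes, and enough of it could raise their pH and impair LDL hydrolysis. Extra NPC1 would not rescue that, so both lines would lose their ester band. But such general weak-base effects usually need micromolar to tens of micromolar concentrations, roughly ten to a hundred times this dose. I think a substantial effect at 0.3 µM is unlikely.

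Direct inhibition of ACAT would also escape those controls. It would have to be strong at this dose to hide the rescue, whereas submicromolar U18666A characteristically blocks cholesterol delivery and leaves the enzyme working. If both lines unexpectedly lost the band, I would check whether 25-hydroxycholesterol still stimulated esterification with the drug present.

So I expect both lines to give a strong cholesteryl oleate band with vehicle. With U18666A, the parental band should fall to near the lipoprotein-deprived baseline, while the NPC1-overexpressing line should keep most of its own vehicle signal, perhaps with a modest dip. The triglyceride band should stay about the same in both lines, with or without the drug.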